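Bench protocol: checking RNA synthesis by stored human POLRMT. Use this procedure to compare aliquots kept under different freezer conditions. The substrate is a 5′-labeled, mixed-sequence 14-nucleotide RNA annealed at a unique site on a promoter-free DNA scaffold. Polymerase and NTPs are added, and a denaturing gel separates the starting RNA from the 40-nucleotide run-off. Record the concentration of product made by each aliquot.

The RNA here is already paired in one defined register, so the enzyme never has to initiate at a promoter. Ordinary primer extension is appropriate.

Special care is needed when very short primers start transcription on the three repeated bases of the light-strand promoter. That job calls for the 5′-phosphorylated +1 to +3 trimer, because the dinucleotide slides or dead-ends and the +2 to +4 alternative primes inefficiently. This scaffold involves no such step.

1. Keep the existing 14-nucleotide RNA, since its unique pairing already sets the starting point.
2. Preincubate each aliquot with the same amount of scaffold, so that complexes form under equal conditions. Omit TFAM and TFB2M, which elongation does not require.
3. Add all four NTPs and quench at matched times, including early ones, because a late endpoint can hide lost activity.
4. Retain the starting RNA on the gel, as it belongs in the total signal.
5. Divide the 40-nucleotide band's counts by the lane total and multiply by the initial RNA concentration. Each molecule has one label, so no length correction is needed.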